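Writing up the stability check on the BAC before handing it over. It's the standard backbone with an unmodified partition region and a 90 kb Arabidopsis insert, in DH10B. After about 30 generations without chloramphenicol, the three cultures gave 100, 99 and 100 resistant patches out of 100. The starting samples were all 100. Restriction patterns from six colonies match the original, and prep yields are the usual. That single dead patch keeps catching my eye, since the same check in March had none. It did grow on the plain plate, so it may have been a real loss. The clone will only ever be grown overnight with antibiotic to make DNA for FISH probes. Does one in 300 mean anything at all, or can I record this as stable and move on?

Record it as stable and move on. One in 300 is statistically indistinguishable from the zero you saw in March, and two checks of the same clone could easily give those two results.

The patch may well have been a real loss, since it grew on the plain plate. Even BACs with intact partition systems occasionally produce a plasmid-free cell. Taken at face value, yours works out to roughly 0.01% loss per generation, which is normal for an F-based vector, though a single event makes that only a rough estimate.

For FISH probes, what matters is an intact insert and enough DNA, and your matching digests and usual yields cover both. In an overnight culture with chloramphenicol, the rare cell that loses the BAC simply stops growing.

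For the write-up, you could use: "The BAC was stably maintained in DH10B, with 299 of 300 colonies (99.7%) from three cultures retaining chloramphenicol resistance after approximately 30 generations without selection, compared with 100% at the start. Restriction patterns from six colonies matched the original, and DNA yields were normal."

Hand it over with a glycerol stock and the digest image, so the recipient has a reference pattern, and a note to start preps from a fresh colony in the usual 12.5 µg/mL chloramphenicol.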